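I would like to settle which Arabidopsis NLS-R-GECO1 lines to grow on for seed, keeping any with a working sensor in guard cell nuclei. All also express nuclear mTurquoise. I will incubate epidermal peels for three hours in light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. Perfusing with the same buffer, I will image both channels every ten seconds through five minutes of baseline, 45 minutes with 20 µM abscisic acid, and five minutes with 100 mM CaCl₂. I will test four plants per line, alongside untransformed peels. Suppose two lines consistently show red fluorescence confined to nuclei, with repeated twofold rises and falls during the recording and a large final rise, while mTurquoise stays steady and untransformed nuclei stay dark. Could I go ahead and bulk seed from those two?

R-GECO1 reports through the brightness of a single color, so a nucleus drifting through focus could look like a calcium transient, particularly as guard cells change shape. Your mTurquoise is in the same nucleus, however, and movement or a change in nuclear volume would affect it too. Twofold red swings against a steady reference are not plausibly motion. Chloroplasts also fluoresce red, but your signal is confined to nuclei and untransformed nuclei stay dark, which disposes of that source.

The sensor also responds to pH, and mTurquoise is too insensitive to pH to exclude that. Abscisic acid can make guard cell cytoplasm more alkaline, but that shift is modest and gradual, a poor match for repeated twofold rises and falls followed by a large response to added calcium. Blue excitation can brighten R-GECO1 briefly as well, but identical exposures every ten seconds should give a consistent offset, with no reason to surge when you change the solution. The final 100 mM CaCl₂ is an osmotic shock, yet simple shrinkage would show in both channels, and any calcium released by the shock is still calcium for the sensor to detect.

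Would the transients necessarily be caused by abscisic acid? Guard cells can show spontaneous calcium activity, and five minutes of baseline would be thin support for a claim about the hormone. You are only choosing working sensors, though, and a spontaneous transient demonstrates one as well as an induced transient does. A buffer-only time course would add work without changing which lines you keep.

Agreement across four plants per line makes a single exceptional plant an unlikely explanation. It cannot guarantee expression in the next generation, since transgenes can segregate or become silenced, but you need the seed to find that out.

On the results you describe, I would be quite sure that both lines have a functioning sensor in their guard cell nuclei. Go ahead and bulk seed from those two.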